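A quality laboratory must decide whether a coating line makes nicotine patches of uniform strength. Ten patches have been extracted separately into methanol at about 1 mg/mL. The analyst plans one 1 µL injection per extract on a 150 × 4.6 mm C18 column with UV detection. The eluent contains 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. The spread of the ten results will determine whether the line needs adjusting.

**Question 1. Will that spread describe the patches?**

It may partly describe the chromatography. Nicotine is barely retained in acid alone and relies here on hexafluorophosphate, a chaotropic counterion. With so little salt, 1 µL of methanolic sample can give distorted peaks that change between runs. Any resulting integration error would be blamed on the coating line. The injection is under 0.1% of the roughly 1.5 mL void volume, so ordinary volume rules give false reassurance. The plug may upset the local counterion equilibrium, although the cause is unsettled.

**Question 2. What should the analyst change?**

The salt and sample solvent matter most. Use 20 mM ammonium hexafluorophosphate in the aqueous component, keeping 5% acetonitrile and 0.1% formic acid throughout. Prepare standards and samples in mobile phase where possible. If both methanol and 5 mM salt must stay, inject 0.5 µL.

Should retention become too long, raise the acetonitrile content or temperature before reducing salt. Calculate k = (tR − t0)/t0 from the retention time tR and void time t0. Log k falls roughly linearly with organic fraction, and k = a + b ln C can be fitted for salt concentrations C of 5–40 mM. A satisfactory k does not prove that the shape is stable.

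**Question 3. What must be checked before judging the line?**

The evidence for these settings is narrow, and the threshold between 5 and 20 mM is unknown. Overlay about six injections of the strongest extract in its final solvent and volume, comparing shoulders, widths, tailing and areas. If shapes vary, compare methanol with mobile phase at equal load, then vary volume at constant mass to distinguish solvent effects from overload. Compare UV spectra before treating an extra peak as an impurity, because it could also be nicotine. Once one vial gives repeatable peaks, measure the ten patches.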